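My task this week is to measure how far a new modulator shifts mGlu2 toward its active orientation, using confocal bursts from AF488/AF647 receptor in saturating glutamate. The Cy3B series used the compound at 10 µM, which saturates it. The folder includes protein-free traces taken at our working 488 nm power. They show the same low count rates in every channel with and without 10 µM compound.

Moving to blue excitation calls for less ligand when the ligand itself raises the background. BINA does, which is why it goes from 10 to 1 µM for AF488. This compound, however, adds nothing to the blank at the very dose, wavelength and power I will use. Cutting it would make the bursts no clearer and might cost me saturation. I will stay at 10 µM, subtract background in the normal way, and compare the fitted active population with that in glutamate alone.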